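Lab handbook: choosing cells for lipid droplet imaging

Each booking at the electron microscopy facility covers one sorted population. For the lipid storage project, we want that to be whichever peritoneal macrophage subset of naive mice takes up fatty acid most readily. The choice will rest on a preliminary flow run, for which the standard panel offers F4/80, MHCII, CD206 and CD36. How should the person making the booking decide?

1. Leave CD36 brightness out of the decision. It favours F4/80-high residents, although the dimmer MHCII+CD206+ cells take up more BODIPY C16 ex vivo, so it would send the wrong cells for imaging.

2. Wash one million cells in pre-warmed RPMI, then hold them at 37 °C for 20 minutes in 200 µl RPMI containing 5 µM BODIPY C16 and 0.5 mM BSA. This fluorescent fatty acid reports the property we are selecting for.

3. Treat a second aliquot identically but omit the dye, because each subset has its own background fluorescence.

4. Wash twice with cold PBS containing 2% FBS and 2 mM BSA to slow uptake and remove free dye.

5. Stain for viability and the three subset markers, and acquire at once so that the signal has little time to change.

6. Subtract each subset's background and compare the two within each mouse, which keeps differences between animals out of the ranking.

7. Book the session for the subset with the higher corrected signal, which you should expect to be MHCII+CD206+.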